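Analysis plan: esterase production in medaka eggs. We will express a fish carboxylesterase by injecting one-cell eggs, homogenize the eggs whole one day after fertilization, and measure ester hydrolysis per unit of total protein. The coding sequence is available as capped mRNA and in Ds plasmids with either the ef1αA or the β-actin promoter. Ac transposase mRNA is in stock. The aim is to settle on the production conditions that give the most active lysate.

Whole-egg lysates include protein made outside the embryo, so delivery need not target the cell. Our primary condition will be yolk injection of ef1αA Ds plasmid (10 ng/µL) with Ac mRNA (100 ng/µL). We expect about 3.5 times the activity of conventional cytoplasmic injection, with modestly lower survival. Construct and site will be analyzed jointly, because all three constructs roughly tie in cytoplasm and only ef1αA gains substantially in yolk. Since that expectation rests on limited reporter evidence, we will confirm it by ranking all six combinations on esterase activity above uninjected controls.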